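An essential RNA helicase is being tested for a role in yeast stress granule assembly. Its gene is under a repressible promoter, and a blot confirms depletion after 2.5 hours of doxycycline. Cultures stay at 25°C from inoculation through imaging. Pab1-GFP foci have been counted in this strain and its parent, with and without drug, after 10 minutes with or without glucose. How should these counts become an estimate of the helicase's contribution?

Start with what produces each count. The percentage of fed cells with foci, F, reflects background and handling. The starved percentage, S, also includes the response to glucose loss. Induction is therefore I = S − F.

Pretreatment can change I both by removing the protein and by acting on the cell more generally. The parent experiences only the general effect, so its loss, L = I(untreated) − I(treated), estimates that part. The engineered strain experiences both, giving

Helicase contribution = L(engineered) − L(parent).

This subtraction is informative as long as the treated parent still responds. It can fail when temperature-sensitive alleles are inactivated for an hour at 37°C, since that heat can suppress granules in both strains. Such experiments call for a hold of about 10 minutes.

These cultures never left 25°C, so there is no heat exposure to shorten, and 2.5 hours of doxycycline is compatible with granule formation. Use the counts as collected. Calculate the contribution for each biological replicate and test the strain-by-drug interaction. With depletion confirmed, a clearly positive value supports a role in assembly.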